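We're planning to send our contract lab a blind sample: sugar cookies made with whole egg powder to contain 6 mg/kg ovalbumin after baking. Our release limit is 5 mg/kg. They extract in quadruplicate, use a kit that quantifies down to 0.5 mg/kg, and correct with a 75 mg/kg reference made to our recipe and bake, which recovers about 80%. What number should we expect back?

Look at where the correction was established: on material over ten times stronger than yours. Whenever a number is carried between unlike groups, the second gets credited with the habits of the first. Behavioural researchers meet this when they expect nursing mice with pups to bury marbles as other mice do, and the mothers bury hardly any.

Your cookie is being credited with a rich cookie's recovery. As a matter of observation, with no established explanation, ovalbumin recovery can be only about 40% at your level. That would mean a reading near 2.4 and a report near 3 mg/kg, so a failing cookie would pass. The evidence covers just one kit and recipe, so treat that as a rough forecast. Tight quadruplicates won't expose the error, and being within the kit's range won't prevent it.

Ask the lab to measure recovery on both sides of your limit. Supply cookies with egg added before baking, at 0, 2.5, 5, 10 and 25 mg/kg, to be extracted with the samples and used for interpolation. Keep your blind sample as an independent check, which should then come back near 6.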